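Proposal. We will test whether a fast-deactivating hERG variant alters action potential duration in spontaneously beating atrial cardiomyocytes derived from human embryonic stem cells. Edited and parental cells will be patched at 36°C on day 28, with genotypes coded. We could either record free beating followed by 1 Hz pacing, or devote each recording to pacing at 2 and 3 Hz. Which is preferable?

Review. Observer bias is the usual objection, and the coding answers it.

My concern is that the second design never observes an undriven cell. When an assay acts on its subject throughout, even the control value may be artificial. Utrophin-GFP, used to watch fly fat cells migrate, itself slows them, probably by stabilising actin.

Here the stimulus could make the lines look falsely alike. In hiPSC-cardiomyocyte clusters it can conceal duration differences, probably by pre-empting late-diastolic depolarisation, and atrial cells need checking for the same.

Choose the first design. Give 1–2 minutes of spontaneous activity full analysis, including duration, take-off potential and upstroke velocity at comparable cycle lengths. Then use 1 Hz, or the slowest rate controlling both lines, and report capture, since faster pacing risks excluding the cells with the longest action potentials.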